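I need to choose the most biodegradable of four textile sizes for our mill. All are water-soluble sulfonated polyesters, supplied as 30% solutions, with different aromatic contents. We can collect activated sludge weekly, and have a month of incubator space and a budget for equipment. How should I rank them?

First ask what else could move your chosen score. A total based on material leaving solution includes every way of leaving, and so flatters the one you care about. Weighing a calcium precipitate from seaweed overstates alginate for this reason, since other substances come down with it.

The customary Zahn-Wellens test scores loss of dissolved organic carbon (DOC). Even after its 3-hour adsorption check is passed, polyester fragments can probably attach to sludge or glass, so you might buy the stickiest size.

Rank them by oxygen uptake instead. Run replicate sealed bottles with CO₂ traps, blanks and a reference for 28 days, using 100–500 mg solids/L and 2.5–4 mg solids per mg test carbon. Express net uptake as a percentage of each dose's theoretical demand. Measure initial and final DOC in the same bottles, and distrust high removal wherever uptake stays below 60%.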